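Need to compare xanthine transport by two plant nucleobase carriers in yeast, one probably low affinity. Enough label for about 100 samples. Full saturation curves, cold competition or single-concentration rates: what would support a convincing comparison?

I'd use homologous competition: keep labelled xanthine constant and add increasing unlabelled xanthine. Correcting for specific activity turns this into a saturation curve, giving Km and Vmax without spending extra label at high concentrations. Single-concentration rates alone confound affinity with expression.

I'd divide the samples like this:

- Use 16 for a pilot, testing both carriers at three times in duplicate, such as 30 seconds, 2 minutes and 5 minutes, plus four empty-vector samples. Choose a time in the linear range with under 10% of the label consumed.
- Use 48 for the curves, with eight concentrations per carrier in three independent cultures. Start with tracer alone, around 0.1 to 0.2 µM if tritiated, then 1, 3, 10, 30, 100, 300 and 1,000 µM, solubility permitting.
- Use 18 for empty vector at low, middle and high concentrations, in duplicate on each day.
- Keep 18 for repeats or extra points around each Km.

Run both carriers side by side in the same strain, at matched density and pH. Analyse the first replicate before committing the rest, then fit by nonlinear regression and report confidence intervals.

Xanthine solubility will probably limit the weaker carrier's curve. Make a fresh stock in dilute NaOH, and check the final pH and clarity of the top concentrations. If uptake barely bends, report Km as above the tested range and use the initial slope as Vmax/Km. Comparing either that slope or Vmax between proteins requires some measure of surface expression, such as a tagged western with localisation images.

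If label remains, single-concentration assays with cold uric acid, hypoxanthine or uracil are an economical comparison of specificity, although inhibition alone does not demonstrate transport.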